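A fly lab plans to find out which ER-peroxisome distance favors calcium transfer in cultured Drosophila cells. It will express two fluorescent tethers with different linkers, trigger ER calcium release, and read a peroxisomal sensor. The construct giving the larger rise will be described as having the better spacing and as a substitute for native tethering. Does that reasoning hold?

No. Write the rise as R = f(gap, targeting, position, contact extent, native tethering). A difference isolates the gap only if the rest match, and substitution concerns R without native tethering.

In human HeLa cells, linkers can shift targeting and position, on qualitative evidence, and enhancement can occur without rescue. In fly cells, these are risks to check.

Image both variants against a peroxisome marker with the sensor co-expressed. Before claiming substitution, identify the native tether and test with it intact and depleted. Report a construct effect unless electron microscopy shows different gaps with the rest matched.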